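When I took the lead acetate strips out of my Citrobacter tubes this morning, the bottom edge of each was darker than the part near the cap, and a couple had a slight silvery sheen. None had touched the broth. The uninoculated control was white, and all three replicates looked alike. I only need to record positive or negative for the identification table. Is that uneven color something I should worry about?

No, that uneven color is normal, and you can record all three as H₂S positive. The gas rises from the broth and reacts with the first lead acetate it meets, so the bottom edge darkens most. The silvery sheen is just a heavier deposit of lead sulfide, which can look metallic. Your white control and matching replicates support the result, and it fits Citrobacter, particularly the C. freundii group.

Enter it as "H₂S positive (lead acetate strip)". Naming the method matters because strips are more sensitive than TSI or Kligler agar, on which many identification tables are based. If your table specifies one of those and H₂S is the deciding test between two species, use that medium for the call. Otherwise, there is nothing to repeat, and the strips can go in the lead waste, following your lab's procedure for culture-exposed material.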